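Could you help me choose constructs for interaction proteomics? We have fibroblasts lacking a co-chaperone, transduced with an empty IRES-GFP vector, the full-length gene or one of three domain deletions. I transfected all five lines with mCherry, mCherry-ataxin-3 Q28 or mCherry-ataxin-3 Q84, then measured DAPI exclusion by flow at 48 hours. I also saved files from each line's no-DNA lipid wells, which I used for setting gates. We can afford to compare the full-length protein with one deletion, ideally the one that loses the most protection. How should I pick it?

The usual approach is to rank the lines by Q84 viability divided by Q28 or mCherry viability, but that could select the wrong deletion. Cells with weak protein quality control may die from expressing the controls too. A deletion that abolishes protection then lowers both halves of the ratio and looks fully functional. Your no-DNA files let you check this.

1. Extract the viable fraction, V, for every well. Gate on mCherry in transfected samples and omit that gate for no-DNA samples. Later, confirm that the conclusions survive identical gating throughout.

2. Compare raw no-DNA viability across the lines, since the lipid may harm some more than others.

3. Calculate N = V(construct) / V(no DNA) within each line and experiment, for mCherry and Q28 as well as Q84. Your choice depends most on this step.

4. Examine the controls. If mCherry gives N near one in all five lines, you can use it as the denominator, which matches the transfected populations better. Otherwise, keep N and display both controls beside Q84.

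5. Locate each loss using N(Q84) = [V(Q84) / V(mCherry)] × N(mCherry). Recovery in the last term suggests protection against general expression stress. An expansion-specific claim requires Q84 to do worse than Q28.

6. Confirm that the full-length gene improves survival over empty vector by more than the replicate scatter. Then choose the deletion that falls furthest back towards empty vector, provided its protein is expressed comparably.

Before booking the proteomics, repeat the four conditions with wild-type and untransduced knockout cells alongside, if you have them. Carrying a GFP vector can make a knockout sensitive to a tag it previously tolerated. The evidence for this is narrow and does not distinguish GFP load from other consequences of transduction, so check how much your own vector contributes to the vulnerability you are mapping.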